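Chemical modification of a cysteine is meant to reveal how readily a reagent enters an ion channel's pore. With plentiful reagent, however, removing most of the active form slows modification only modestly. The pace is probably set by a slow movement that uncovers the cysteine.

Growth tests of repaired bacterial mutants behave similarly. Mycobacterium marinum given back its esxB and esxA genes can multiply normally in amoebae with no EsxA protein visible on a blot, probably because very little is required.

The mechanisms differ, but each response seems to lie on a plateau, where a steep fall in supply makes little difference.

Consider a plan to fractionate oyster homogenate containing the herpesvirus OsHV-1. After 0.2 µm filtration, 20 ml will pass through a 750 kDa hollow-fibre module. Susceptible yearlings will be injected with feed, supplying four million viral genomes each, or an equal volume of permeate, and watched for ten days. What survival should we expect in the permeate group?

Viral dose takes the place of reagent or protein, and death takes the place of modification or growth. If the feed lies far along the plateau, scaling deaths to dose will greatly overpredict survival. Similar losses in both groups might then be mistaken for a torn membrane or a soluble poison.

The analogy cannot tell us how much virus crosses. That is a particular property of these fibres, which can pass about 5%, infectious particles included, even though nominal pore size predicts none. Each permeate recipient would then get 200,000 genomes, only 1.3 logs below the feed. Expect survival potentially as poor as with the feed, probably because this dose still saturates mortality.

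If a noninfectious fraction is wanted, let infectivity decide the cutoff. Sparse evidence puts the largest with a nonlethal filtrate at 500 kDa. Start there, measure the remaining dose by qPCR, and test survival beside feed and seawater groups, tightening the cutoff if the permeate still kills.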